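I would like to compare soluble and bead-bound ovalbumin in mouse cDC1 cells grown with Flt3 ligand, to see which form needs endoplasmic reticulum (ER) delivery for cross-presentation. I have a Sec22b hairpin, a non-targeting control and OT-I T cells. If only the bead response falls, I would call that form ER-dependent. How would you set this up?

First co-stain Sec22b with IRAP and with syntaxin 6 in both groups, using identical, unsaturated confocal settings, and plot each marker against each cell's remaining Sec22b. In GM-CSF-grown mouse marrow dendritic cells, hairpin TRCN0000115089 nearly abolishes these storage endosome stains while sparing TAP and LAMP. IRAP loss alone speeds phagosome maturation and impairs cross-presentation. Whether cDC1 cells lose the markers isn't established, so check yours. If depleted cells retain both, your reading is reasonable on that count. If they lose them, report a knockdown effect and seek separate evidence for ER dependence.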